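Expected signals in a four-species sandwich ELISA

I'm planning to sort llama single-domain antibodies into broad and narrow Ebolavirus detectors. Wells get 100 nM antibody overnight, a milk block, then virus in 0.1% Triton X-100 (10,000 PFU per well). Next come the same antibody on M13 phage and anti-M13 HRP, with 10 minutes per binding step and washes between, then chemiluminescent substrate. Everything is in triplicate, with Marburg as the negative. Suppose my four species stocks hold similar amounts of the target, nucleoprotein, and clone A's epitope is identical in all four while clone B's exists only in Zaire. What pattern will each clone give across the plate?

Triton releases nucleoprotein as polymers with many copies of each epitope, so one antibody can both capture and detect it. Could the phage label distort the pattern? Each particle binds many anti-M13 antibodies and may display more than one llama antibody, which can exaggerate weak binding. However, clone A meets the same epitope in similar amounts in every stock, so all four get the same boost. Clone B has no epitope outside Zaire, leaving nothing to amplify, and the Marburg wells measure any phage stickiness.

Clone A should give clear, roughly equal signals with all four species. Clone B should light up only Zaire. Both should read background with Marburg.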